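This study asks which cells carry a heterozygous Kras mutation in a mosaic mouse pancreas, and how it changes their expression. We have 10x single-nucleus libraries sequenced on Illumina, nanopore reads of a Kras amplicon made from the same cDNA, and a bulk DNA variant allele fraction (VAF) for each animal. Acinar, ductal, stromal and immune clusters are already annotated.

We will produce two call sets, because barcode matching can overcall mutants even after careful consensus building. The permissive set will accept any variant-spanning read with a retained barcode. The strict set will also require its barcode and UMI pair to appear among Illumina reads assigned to Kras, which is separate evidence that the molecule existed. Within each set, quality-weighted UMI consensuses will feed a Bayesian genotype for each nucleus.

The mutant fraction should approximate 2 × VAF × mean(1 − 0.5^n), where n counts molecules per genotyped nucleus. A severalfold excess will trigger higher read and UMI thresholds and a recheck.

Only strict calls will establish carrier types, and sparsely genotyped types will remain unresolved. Within carrier types, we will compare mutant and reference-only expression using permissive calls for power, checking that strict calls give the same directions.

The strict error rate is unknown. Unexpected carriers that survive will therefore be checked in DNA before removal, as is advisable for microglia in cortical dysplasia, whose carrier status is disputed.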